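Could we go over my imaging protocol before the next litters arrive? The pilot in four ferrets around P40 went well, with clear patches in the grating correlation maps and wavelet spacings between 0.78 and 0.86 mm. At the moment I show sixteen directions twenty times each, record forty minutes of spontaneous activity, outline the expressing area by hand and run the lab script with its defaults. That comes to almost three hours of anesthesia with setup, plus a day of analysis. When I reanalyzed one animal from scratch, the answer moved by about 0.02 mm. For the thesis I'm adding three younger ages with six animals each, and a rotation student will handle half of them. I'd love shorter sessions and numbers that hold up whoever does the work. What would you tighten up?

I'd first make sure the younger maps have a spacing to measure. Wavelets can return a plausible, repeatable value without columns, probably by fitting your outline. Look for repeating patches and correlations that dip and rebound with distance. Then run the identical fit on each animal's outline filled with a constant (or a smooth decay with matched noise, if the script subtracts the mean). Compare real and null values at each age, paired by animal. Without both patches and a difference, report spacing as not established, though columns could still exist.

Your 0.02 mm repeat difference is only about 2.5%, but defaults that suit P40 could turn weaker young signals into an apparent spacing change. Check that the filter and wavelet range comfortably cover smaller spacings, and that modest changes to the cutoffs leave the answer stable. Gratings also become less useful before eye opening, around P30, so I'd make spontaneous activity the common measure, after confirming that it matches the grating result in your pilots.

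Use those pilots to shorten the session too. Recompute spacing from 5, 10 and 15 repeats, and from continuous stretches of 10, 20 and 30 minutes of spontaneous activity. Take the shortest that stays within about 0.02 mm of the full result, then add a margin. I'd expect ten repeats to be enough. Set the spontaneous target as a number of events, since rates change with age, and keep the full forty minutes for the first two animals at each age.

The hand outline is the likeliest source of your reanalysis difference. Replace it with a fixed rule, such as a threshold on smoothed baseline fluorescence with vessels and window edges excluded. If expression is too uneven, keep drawing, but follow written criteria and work blind to age, without seeing the maps. Then freeze the script and run it in batches, saving a mask overlay, null value and split-half spacing for every animal. Decide exclusion criteria now.

Give the student three animals at each age, and spread each litter across ages, so neither operator nor litter can masquerade as development. Have them analyze the four pilots independently, aiming for agreement within about 0.03 mm, and run the first two sessions together.

Finally, share one checklist covering anesthetic level, temperature, settling time and block order, with spontaneous activity first. Anesthetic depth strongly affects those events. Include a ruler image every session, because a calibration error goes straight into spacing.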